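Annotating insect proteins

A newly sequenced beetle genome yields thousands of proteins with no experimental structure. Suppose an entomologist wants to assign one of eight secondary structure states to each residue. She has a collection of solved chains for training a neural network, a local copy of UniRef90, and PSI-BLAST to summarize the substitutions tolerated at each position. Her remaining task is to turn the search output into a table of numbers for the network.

She should save the profiles built from the first and second rounds' hits and place their raw log-odds side by side, making 40 columns beside the one-hot encoding. The traditional third-round profile can be nearly two percentage points less accurate, with further decline thereafter. The likely reason is that deeper searches mix in relatives with different local structure. Traditional sigmoid scaling compresses strong scores and may lose a little more. Because findings vary among laboratories, she should confirm both choices against single-round and sigmoid alternatives on validation proteins.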